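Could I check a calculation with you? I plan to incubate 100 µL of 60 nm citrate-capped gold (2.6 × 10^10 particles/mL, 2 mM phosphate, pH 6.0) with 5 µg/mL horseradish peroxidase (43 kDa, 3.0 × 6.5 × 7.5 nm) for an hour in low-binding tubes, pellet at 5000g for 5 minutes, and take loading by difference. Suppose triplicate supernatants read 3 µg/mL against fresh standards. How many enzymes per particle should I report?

Your number is more than those particles can hold in one layer. Losing 2 µg/mL means 2.8 × 10^13 enzymes/mL, or about 1,080 per particle. A 60 nm sphere offers about 11,300 nm², and each enzyme covers roughly 20–49 nm², so a tightly packed monolayer is only about 230–580.

Could the rest be on the tube? You have lost just 200 ng, of which a monolayer on the gold explains roughly 45–110 ng. The liquid wets around 1 cm² of plastic, against 0.3 cm² of gold, and a protein film can hold a few hundred nanograms per square centimetre. Low-binding tubes reduce that, but with dilute enzyme and no carrier protein, losses on walls and tips could still matter. Fresh standards miss them, and triplicates simply repeat them.

I wouldn't report a loading yet. Take particle-free enzyme through the same tubes, incubation and spin, subtract from that supernatant, and check by measuring protein on washed particles moved to a fresh tube. Until then, 1,080 is only apparent depletion and doesn't establish multilayers.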